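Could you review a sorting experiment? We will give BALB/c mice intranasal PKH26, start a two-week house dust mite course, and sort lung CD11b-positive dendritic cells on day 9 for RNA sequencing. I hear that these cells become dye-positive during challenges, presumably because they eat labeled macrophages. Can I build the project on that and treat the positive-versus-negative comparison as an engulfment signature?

An event reaches your positive tube whenever it falls inside the dendritic cell gate and is bright enough in the dye channel. Such events do appear transiently during challenges, while monocytes and granulocytes remain essentially negative. Engulfment may produce them, but so may labeled or autofluorescent macrophages straying into the gate. Your signature could then simply describe macrophages.

Before sorting, harvest on day 8, your planned day 9, and day 11. Compare labeled allergen mice, labeled saline mice and unlabeled allergen mice, using the last to set the cutoff. Three or four per group is a first screen that could miss a weak signal.

In fixed aliquots, distinguish dendritic cells from macrophages by their lower CD68 before viewing PKH26. Then try tighter gates with CD64 and MerTK. Losing the signal points to spillover, and seeing it without dye points to autofluorescence. A surviving signal fits engulfment but does not prove it.

Run this comparison first, and leave engulfment as a hypothesis to test rather than the definition of your sorted population.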